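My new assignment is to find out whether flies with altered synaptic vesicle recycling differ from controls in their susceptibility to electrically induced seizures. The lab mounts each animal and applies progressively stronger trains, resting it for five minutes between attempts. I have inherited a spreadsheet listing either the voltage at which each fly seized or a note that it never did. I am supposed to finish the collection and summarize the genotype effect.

I am tempted to count those notes as thresholds beyond our top voltage, but that assumes the failed attempts left the animals unchanged. Weak trains may protect a fly through the rests, and unequally across genotypes, so the procedure itself could create apparent resistance. Support for this is still slim, which means checking our own lines.

The essential addition is a set of fresh flies that skips the weak trains. I will randomly divide each genotype between the full ladder and one beginning comfortably above typical responder voltages. Both get the same ceiling, train settings and rests, and both stop at the first seizure. I will confirm that non-seizers retain giant fiber responses.

Then I will compare the proportion seizing between genotypes on each ladder with Fisher's exact test. If thresholds are fixed, a genotype should reach the same proportion either way. Resistance on both ladders supports a baseline difference. Resistance only on the full ladder points toward prior stimulation, and a delayed high-start group can check for an effect of mounting time. Censored threshold models must wait until the ladders demonstrably agree.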